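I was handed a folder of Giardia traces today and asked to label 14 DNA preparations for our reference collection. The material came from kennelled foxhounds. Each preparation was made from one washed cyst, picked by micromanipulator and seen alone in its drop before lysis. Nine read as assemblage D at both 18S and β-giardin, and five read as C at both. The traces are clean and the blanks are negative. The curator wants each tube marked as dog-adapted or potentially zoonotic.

Traces like these arise when primers copy the templates in a tube and Sanger sequencing displays the dominant product. What I can conclude therefore depends on what went into the tube.

An ordinary faecal extract pools many cysts, possibly from several assemblages. There, both of these assays could favour C or D and leave B unseen. I would have to call zoonotic status undetermined until something able to expose B, such as a suitable glutamate dehydrogenase assay, had worked.

Each of these tubes, though, received one washed cyst. There is no second population of cysts for the primers to pass over, and the blanks give me no reason to suspect stray DNA. I am simply identifying the cyst that was picked, and two agreeing loci are enough for that. Searching for a hidden co-infection would only use up scarce material.

I will record the reference matches as usual, label nine tubes D and five C, and mark all 14 as dog-adapted. Each catalogue entry will describe its own cyst, with no claim about everything the donor hound carried.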